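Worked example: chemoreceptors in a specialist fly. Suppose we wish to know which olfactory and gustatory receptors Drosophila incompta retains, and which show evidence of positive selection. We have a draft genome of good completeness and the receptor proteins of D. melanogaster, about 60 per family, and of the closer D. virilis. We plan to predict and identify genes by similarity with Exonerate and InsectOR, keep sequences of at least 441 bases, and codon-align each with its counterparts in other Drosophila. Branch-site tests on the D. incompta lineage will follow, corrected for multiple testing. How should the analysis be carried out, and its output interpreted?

I start with what these tools assume. Similarity searches need recognisable homologues and reasonably conserved gene structures, while branch-site tests need true orthologues, correct reading frames and moderate divergence. Drosophila receptors generally meet those conditions, and feeding specialisation does not remove them. Gustatory receptors diverge quickly, but the D. virilis queries and good assembly should keep missed genes few.

I next wonder about the 441-base cutoff. Its 147 codons cover only about a third of a typical receptor, so fragments and pseudogenes can pass. Even a short frameshifted or misaligned stretch can mimic selection. This could affect individual candidates, but inspecting roughly a hundred gene models is manageable.

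Could relaxed constraint in a specialist masquerade as adaptation? The branch-site null already allows sites to become neutral on the tested lineage, so relaxation alone should rarely produce significance.

I would therefore proceed as planned. I would search with both reference sets, merge overlapping predictions, and assign orthologues using gene trees, separating duplicates and alternative isoforms. I would label models intact, partial or disrupted, checking disruptions and apparent absences against reads and flanking genes. For intact orthologues, I would build codon alignments, mask unreliable regions and include close relatives such as D. virilis and D. mojavensis to limit synonymous saturation. With D. incompta as foreground, I would compare branch-site model A against the null with foreground omega fixed at one, refer twice the log-likelihood difference to chi-square with one degree of freedom, and control the false discovery rate. Intact genes form the retained repertoire, with partial ones provisional. Significant genes whose signal survives alignment inspection are candidates for positive selection at some codons on that lineage, without proving adaptation to the host. Nonsignificant genes simply lack detectable evidence.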